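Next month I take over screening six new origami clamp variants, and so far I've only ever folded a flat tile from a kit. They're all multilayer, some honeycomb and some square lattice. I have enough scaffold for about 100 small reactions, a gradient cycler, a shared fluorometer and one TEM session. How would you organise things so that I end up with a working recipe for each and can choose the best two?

I'd screen temperature, then magnesium, and save TEM for the finalists. Start with 20 µL reactions containing 20 nM scaffold, 200 nM each staple, 5 mM Tris, 1 mM EDTA, 5 mM NaCl and 18 mM MgCl2. Pool core, end and functional staples separately so that fixes are easy, and practise on a proven multilayer design if your predecessor has one.

Even multilayer designs can fold within hours in a narrow window, sometimes above 60 °C, and further warm time can add aggregates. If the fluorometer controls temperature, follow scattering in a microcuvette with excitation and detection both at 350 nm, cooling from 67 °C by 1 °C every 30 minutes. Sharp rises mark the window. Program 67 °C for 15 minutes, then just those steps, each long enough to plateau, and cool quickly to 4 °C.

Otherwise, spend 48 reactions on eight temperatures per variant, replacing the steps with a three-hour hold across 44 to 65 °C. Use another 30 on each variant's best program, testing 10, 14, 18, 22 and 26 mM MgCl2. Keep the rest for repeats and scale-up.

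Compare folds on cooled 2% agarose in 0.5× TBE with 11 mM MgCl2, beside bare scaffold. Look for a sharp, fast band with little in the well. Smears call for rechecking the window and dwelling longer there, with a two- or three-day ramp as a last resort, while aggregates call for less warm time, less magnesium or poly-T ends.

Image the best three or four, preparing spare grids beforehand and counting about 100 particles each. Choose your two on intact shape, repeatable monomer yield and, above all, clamping in your working buffer, using FRET if they're labelled.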